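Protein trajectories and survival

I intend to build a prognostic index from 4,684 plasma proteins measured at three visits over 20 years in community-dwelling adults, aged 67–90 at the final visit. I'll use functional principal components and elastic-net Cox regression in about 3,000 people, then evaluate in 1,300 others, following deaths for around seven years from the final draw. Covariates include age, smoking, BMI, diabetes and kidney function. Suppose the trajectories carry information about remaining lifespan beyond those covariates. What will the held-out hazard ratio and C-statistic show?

With 4,684 proteins and several components for each, overfitting is the natural worry. However, the elastic net limits it, and with the components and weights fixed in the training set, chance associations will not carry over to the other 1,300 people. Follow-up begins at the final draw, so the trajectories also use no information from the period being predicted.

At these ages, roughly a fifth to a third of participants might die within seven years, giving around 250 to 450 held-out deaths. That is enough to detect an adjusted hazard ratio of about 1.2 to 1.3 per standard deviation. The C-statistic will move less dramatically, because age and the clinical covariates already rank people fairly well.

You should therefore see an adjusted hazard ratio clearly above 1 and a modestly higher C-statistic. The sizes depend on the strength of the signal, but rough expectations are 1.5 to 2 per standard deviation, and a gain of a few hundredths over a covariate-only value near 0.70 to 0.75.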